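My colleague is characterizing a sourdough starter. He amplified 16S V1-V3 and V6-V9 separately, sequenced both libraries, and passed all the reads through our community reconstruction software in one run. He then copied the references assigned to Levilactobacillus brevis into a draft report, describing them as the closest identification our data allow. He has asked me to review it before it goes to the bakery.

Sent as it stands, the report could list references that a single region would have excluded. The software fits read counts on the assumption that a reference contributes equally to each region it amplifies. If L. brevis amplifies unusually well in V1-V3, references predicted to amplify only there can be added to soak up the excess. Sequencing errors bring in near-identical references too.

Combining usually improves the average, yet with two regions something like a third or more of species may do better with one. That estimate rests on little evidence, so he needs to test his own target. I request these revisions.

1. Confirm that the database was built for our primers and read length, with two mismatches allowed per primer.
2. Remove reads below 0.01% of their region's total. Drop references that match a region's primers perfectly but have no reads there. Check depth, because a shallow library can eliminate a rare, real organism at this step.
3. Most importantly, reconstruct the entire community three times under the same settings: V1-V3 alone, V6-V9 alone and both together.
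4. From each output, gather every group of indistinguishable references classified as L. brevis. Divergent gene copies or errors can spread one organism across groups, so the largest is not enough.
5. Divide each group's frequency evenly among its members and rescale these shares to sum to one within the species. From those proportions p, compute ambiguity as exp(−Σ p ln p), the effective number of candidates.
6. Show all three values, and present the least ambiguous run's candidates as provisional.

Should one region win, he should compare the species' counts between regions and see whether the joint run's additions amplify in only one. The shortest list may still be wrong, so it needs checking against the other region's reads and, if we can culture the organism, a full-length Sanger sequence. The report should also say that sequences absent from the database cannot be identified.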